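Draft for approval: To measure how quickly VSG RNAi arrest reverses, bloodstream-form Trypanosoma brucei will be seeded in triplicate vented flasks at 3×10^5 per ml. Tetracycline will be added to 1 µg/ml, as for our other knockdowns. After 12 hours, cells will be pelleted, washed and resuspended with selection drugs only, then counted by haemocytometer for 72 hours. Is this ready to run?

Comments: The draft takes a dose from experiments that only turn something on and applies it to one that must also turn it off. A surplus that is harmless in the first setting can leave an active residue in the second, adding clearance time to the apparent recovery time.

With tetracycline about 500-fold above the requirement, knockdown could outlast the wash and reversal would look too slow. This hasn't been shown directly, but the draft couldn't detect it. Please revise as follows.

1. Change to doxycycline. Near 300 pg/ml it produces maximal arrest and remains removable enough for recovery. Tetracycline's corresponding dose, about 2 ng/ml, is reportedly more variable.
2. As those doses come from a single line, test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml in tetracycline-free serum, with the drafted induction as reference.
3. Adopt the lowest dose that follows the reference curve in every repeat.
4. Pulse for 12 hours, wash in 20 ml, and track both counts and VSG mRNA for at least three days, allowing for a day's initial lag.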